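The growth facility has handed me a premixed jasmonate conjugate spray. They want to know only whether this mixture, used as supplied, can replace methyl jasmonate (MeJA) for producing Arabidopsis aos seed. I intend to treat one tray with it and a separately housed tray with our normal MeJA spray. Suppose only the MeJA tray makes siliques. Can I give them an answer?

I would need matched jasmonoyl-isoleucine if I were judging whether the conjugate is biologically active, since homemade sprays of even that active hormone essentially fail to make aos fertile. But the facility is asking whether this particular mixture produces seed. No siliques, alongside a working MeJA control, settles that whatever the cause.

I will run the two trays as planned. If only MeJA gives pods, I will tell them that the spray as formulated is no replacement and that we are staying with MeJA.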